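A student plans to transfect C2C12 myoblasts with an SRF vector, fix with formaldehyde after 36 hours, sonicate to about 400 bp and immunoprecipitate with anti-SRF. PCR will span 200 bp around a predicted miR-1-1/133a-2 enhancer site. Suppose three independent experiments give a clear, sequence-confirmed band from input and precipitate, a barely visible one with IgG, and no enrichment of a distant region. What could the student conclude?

Let's start with what puts a fragment in the precipitate. Formaldehyde links proteins to nearby DNA, sonication breaks up the chromatin, and the antibody collects pieces carrying its target. The input band tells us the PCR works, and sequencing tells us we amplified the right locus. The evidence for binding comes from the comparisons.

Could we be recovering this fragment without SRF? If chromatin simply stuck to beads or immunoglobulin, we would expect a similar band with IgG, and if this antibody carried down DNA generally, we would recover the distant region too. Carryover would have to be strong, selective for this locus and peculiar to the anti-SRF tube in all three experiments, which is unlikely. True cross-reaction is not formally excluded by IgG, but it would require the antibody to recognize another protein that happens to occupy a predicted SRF site, and to do so well enough to dominate in cells with extra SRF. Recovery through SRF itself is much the simpler explanation.

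We should also ask what that extra SRF does. Raising its concentration can increase occupancy at weak sites, so we cannot read normal occupancy from this band. However, C2C12 cells already express SRF, and it is an established regulator of muscle genes, so a wholly artificial interaction is unlikely. Untransfected cells would be needed only to extend the claim to endogenous levels.

So the student can conclude that SRF associates specifically with the predicted miR-1-1/133a-2 enhancer region in the chromatin of SRF-transfected C2C12 myoblasts. With 400 bp fragments, we have located it to within a few hundred base pairs, consistent with binding at the predicted site. Showing that this exact motif is required, or that binding activates transcription, would be a next step, for example by comparing wild-type and site-mutated enhancer reporters.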